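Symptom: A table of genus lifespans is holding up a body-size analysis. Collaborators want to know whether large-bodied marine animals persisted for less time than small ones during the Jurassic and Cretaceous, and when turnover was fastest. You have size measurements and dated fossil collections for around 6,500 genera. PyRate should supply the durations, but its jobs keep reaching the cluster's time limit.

Cause: The default Metropolis-Hastings sampler is too slow for thousands of origination and extinction times.

Remedy: Change to Gibbs sampling and make sure -mG is absent from the command. Gamma variation in preservation among lineages is ordinarily worth including, but with Gibbs on a dataset this large it may give only the appearance of convergence. Replicates can each level off at very different preservation rates. Those rates govern how far lifespans extend past the fossils, so your table would depend on which run you happened to use. The fault is too poorly characterised to predict or repair afterwards.

1. Add records older than the Jurassic and younger than the Cretaceous to limit edge effects. Create ten age randomisations in which fossils collected together share an age.
2. Run -PPmodeltest. If it favours time-varying preservation, divide time by stages. Supply -pP 1.5 0 so that the prior's rate is estimated. This gamma prior does not switch on -mG.
3. Start the Gibbs jobs at 10 million iterations with 10% burn-in. Prolong them until all effective sample sizes clear 200.
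4. Release nothing until you have plotted every replicate's preservation rates together, bin by bin. Good diagnostics within a run cannot replace this step. If curves separate widely, repeat independent runs with the ages held fixed to distinguish stuck chains from dating effects. Averaging would conceal the distinction.
5. Fit a modest subset with both samplers. With -mG off, their rates and times should be nearly equal.
6. Use -ginput to obtain mean times for each replicate, and subtract extinction age from origination age for lifespans. For turnover, which Gibbs resolves less sharply, run those times through LiteRate for 200 million iterations initially. Confirm convergence, remove burn-in and combine the replicates.

Remaining caution: Tell your collaborators that lineage differences in preservation were ignored. Body size can affect fossilisation, and agreement between samplers does not settle that concern. See whether the size relationship holds in smaller subsets fitted with Metropolis-Hastings and -mG. Use -mG with Gibbs only if long independent runs agree.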